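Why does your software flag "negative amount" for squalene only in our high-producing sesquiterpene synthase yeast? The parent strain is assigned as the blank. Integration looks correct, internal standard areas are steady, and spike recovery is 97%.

The flag most likely appears because your parent strain makes squalene, so subtracting it as the blank gives a negative result for any strain containing less. That fits your high producer, since the sesquiterpene synthase competes with squalene synthase for FPP. Your integration, internal standard and recovery all suggest the measurement is fine.

Reassign the parent as a control sample, use a cell-free extraction with internal standard as the blank, and reprocess. Report squalene per dry weight or OD, comparing cultures at the same growth stage.

To confirm, check that the unsubtracted squalene to internal standard ratio is lower in the producer. If the amount stays negative without subtraction, the peak is probably smaller than your calibration intercept. Add lower standards with 1/x weighting, or report it as below the quantification limit.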